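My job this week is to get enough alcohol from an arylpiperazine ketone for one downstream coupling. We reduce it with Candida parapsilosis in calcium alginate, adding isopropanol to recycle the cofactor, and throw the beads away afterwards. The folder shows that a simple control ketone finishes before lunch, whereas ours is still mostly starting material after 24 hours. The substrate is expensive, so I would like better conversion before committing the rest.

The control tells me that the cells work, but it cannot tell me that calcium is the best gelling ion, because easy ketones hide the difference. On sluggish ones, fresh zinc alginate can add as much as a few tens of percentage points. Neither the piperazine nor an overnight zinc soak rules that out. Zinc beads wear out sooner on reuse, but we discard ours anyway, so I will try zinc first.

I will dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, let it cool, add 4 g lyophilized cells in 20 mL water and stir for an hour. Half gets dripped into chilled 2% w/v zinc chloride and half into the same strength of calcium chloride, as 1.5–2 mm beads. After 12 hours, both get three washes in 50 mM Tris, pH 7.5.

Then I will shake them at 30 °C, using 0.3 g per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol. The evidence rests on one strain, so I want samples at 2, 4, 8 and 24 hours and a chiral analysis before scaling up.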